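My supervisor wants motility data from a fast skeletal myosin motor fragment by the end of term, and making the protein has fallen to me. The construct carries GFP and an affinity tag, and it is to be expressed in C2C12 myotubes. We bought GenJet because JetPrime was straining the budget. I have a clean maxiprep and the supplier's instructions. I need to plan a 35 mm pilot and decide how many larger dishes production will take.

The decision that matters most is how the cells meet the reagent. The instructions call for freshly trypsinized cells in suspension, but those differentiate poorly and make little protein, even if I plate extra. Perhaps being detached in concentrated polymer stresses them. Mature myotubes won't transfect usefully either. That leaves attached myoblasts, switched to differentiation on the day they get the DNA.

1. I'll put 300,000 cells in each pilot dish and allow around 36 hours to reach 95% confluence.
2. I'll combine 8 µL GenJet with 2 µg plasmid in 200 µL serum-free DMEM and wait 15 minutes at room temperature.
3. I'll draw off the growth medium, add a second 200 µL of serum-free DMEM, and dot the complexes over the layer. This way they form while concentrated and the cells still stay covered.
4. I'll leave the dish at 37°C for 20 minutes. Doubling the time or dose offers no clear benefit.
5. I'll top up with 2 mL warm growth medium and incubate for 3.5 hours.
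6. I'll wash with PBS and feed 2 mL DMEM supplemented with 2% horse serum, 1 µM insulin, 25 mM HEPES, 1% GlutaMAX, 1% nonessential amino acids and 1% antibiotic-antimycotic.
7. I'll refeed every day and collect on day 7, since expression plateaus about then and older layers may peel.

The support for this comes from small experiments on a single fragment, so my pilot needs a time course. I'll check for elongated myotubes, score five random fields at unchanged settings as fluorescent area times total intensity, and confirm with a Western.

Production in 60 mm dishes takes 600,000 cells each and 2.5 times the DNA and volumes. For 5 µg of purified myosin I should plan on about twenty dishes, plus spares, because yields swing widely and perhaps half the motors will be inactive. I can accept about a quarter less protein than optimized JetPrime would give, since the reagent cost per microgram is far lower.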